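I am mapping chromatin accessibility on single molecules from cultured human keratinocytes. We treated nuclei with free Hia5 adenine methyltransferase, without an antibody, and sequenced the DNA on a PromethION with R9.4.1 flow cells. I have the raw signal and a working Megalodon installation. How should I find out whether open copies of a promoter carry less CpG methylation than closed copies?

Such reads arise when Hia5 deposits 6mA on exposed DNA, which also alters the current at neighbouring CpGs. Megalodon's all-context model then loses much of its CpG accuracy, so your open copies would be measured worst.

Call CpGs with Nanopolish or nanoHiMe, whose hidden Markov models tolerate the added mark. Score 6mA separately in windows of about 50 bp, preferably with nanoHiMe, and pair the results by read and position. Evidence for this is limited, so confirm CpG accuracy on unmethylated and M.SssI-methylated DNA, each with and without Hia5 treatment.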